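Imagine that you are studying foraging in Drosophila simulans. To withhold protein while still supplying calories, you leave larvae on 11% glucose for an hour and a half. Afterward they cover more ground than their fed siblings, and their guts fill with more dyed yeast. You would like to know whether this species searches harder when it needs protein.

A quick yes could mistake thirst for protein hunger. That glucose is about 0.6 M, much like 20% sucrose, which makes melanogaster larvae drink roughly double. Their crawling returns to normal on water alone. We cannot assume this for another species and sugar, so test it. Give some larvae 15 minutes on plain water, then compare their speed with fed larvae and larvae still on glucose. Recovery without protein points to water balance. Then ask separately whether restoring protein removes the yeast appetite. Each behavior needs its own rescue.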